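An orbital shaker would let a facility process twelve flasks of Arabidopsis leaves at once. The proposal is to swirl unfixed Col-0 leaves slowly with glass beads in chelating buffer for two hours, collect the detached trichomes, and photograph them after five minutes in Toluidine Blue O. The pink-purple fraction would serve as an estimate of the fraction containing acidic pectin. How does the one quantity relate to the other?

First split one shaken preparation and stain the halves for 5 and 60 minutes.

To be counted, a hair must both contain acidic pectin and have developed colour. Thus F(t) = P × C(t), where F is the stained fraction, P is the fraction containing pectin, and C is the share of those coloured by time t. Equating F with P assumes that C is near one.

For gently stirred Col-0 trichomes, that assumption fails at five minutes: most are pale, yet they colour by an hour. Whether shaking behaves likewise is an open question. If it does, your count will badly underestimate P. Split halves share P, so a rise in F exposes slow staining.

Score about 50 hairs per half, including pale ones. If both halves stay mostly pale, try 120 minutes and Ruthenium Red, another pectin stain, with vortexed Col-0 as a control. Measure pectin chemically if only the control colours. If both fractions are high and similar, keep five minutes. If only the hour gives a high fraction, use it for all twelve flasks.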